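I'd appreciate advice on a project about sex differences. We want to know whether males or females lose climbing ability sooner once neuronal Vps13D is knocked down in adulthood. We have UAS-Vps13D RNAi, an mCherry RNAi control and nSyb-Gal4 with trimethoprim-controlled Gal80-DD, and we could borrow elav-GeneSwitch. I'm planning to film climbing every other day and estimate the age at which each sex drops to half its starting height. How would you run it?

Most people would raise the larvae on trimethoprim at 25°C, see plenty of adults emerge, and assume the RNAi had been off. In fact nSyb-Gal4 remains substantially active there. Vps13D flies have faulty mitophagy as larvae, climb poorly on emergence and die in about a week, so you would be comparing the sexes on damage acquired during development. Borrowing elav-GeneSwitch won't solve this, as it leaks with Vps13D RNAi without inducer at both 18°C and 25°C.

First, have the parents of both RNAi crosses lay on food containing 1 mM trimethoprim, and leave the offspring at 18°C until they eclose. This is the step that matters most. The cold turns down the driver and lets the drug repress it far more fully, so expect only about a fifth as many defective motoneurons as with the drug alone.

Second, sex some late larvae and compare motoneuron mitochondria with those of the mCherry controls. Stain brains from freshly emerged males and females for Ref(2)p as well. Expect slightly enlarged mitochondria and some surplus Ref(2)p. These traces of leak won't show in your films, and you should report them as developmental for each sex.

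Third, collect adults every day, separate the sexes, and put them on plain food at 25°C. Count time from that transfer.

Fourth, film all four groups on day 1, once they have recovered from sorting. Knockdown flies raised this way climb normally at first, which gives you a meaningful starting height.

Fifth, continue every other day, expressing each knockdown vial's height relative to controls of the same sex and age. That keeps ordinary sex differences in aging out of your estimate.

Finally, find the time at which each vial falls to half its day-1 relative height, and compare those times between males and females to decide which sex declines sooner.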